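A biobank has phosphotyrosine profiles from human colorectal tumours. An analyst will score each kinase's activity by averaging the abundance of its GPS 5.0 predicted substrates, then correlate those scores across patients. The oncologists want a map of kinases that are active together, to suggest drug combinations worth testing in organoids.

**What could create a false partnership?** Shared predicted substrates make activity scores correlate automatically.

**Would the strictest threshold prevent that?** No. GPS tyrosine sets converge between 15% and 4% false-positive rates, even for distantly related kinases. One untested-here, unproven explanation is that heavily studied sites score best across many models.

**What should precede the map?** At 15%, 9% and 4%, divide each pair's intersection by its union. Choose the threshold leaving fewest kinases at 0.5 or above with sufficient coverage, probably 15%, and merge those still overlapping. Suspect study bias if widely catalogued sites collect more kinases at 4%.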